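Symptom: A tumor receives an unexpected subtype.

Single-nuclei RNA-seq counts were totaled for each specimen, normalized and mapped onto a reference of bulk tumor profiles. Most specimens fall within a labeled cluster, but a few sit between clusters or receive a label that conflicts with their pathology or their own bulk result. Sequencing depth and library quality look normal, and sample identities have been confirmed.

Rebuild each profile using only its neoplastic nuclei. Select them by markers and inferred copy-number changes, sum their raw counts, and repeat normalization, platform correction and mapping. Although the reference contains normal cells, your recovered nuclei may contain them in very different proportions, which can draw a tumor away from its subtype. If the label changes, favor the new one and inspect which normal cells were abundant. Where few nuclei remain, resample and withhold unstable calls. This remedy has a mixed record across labs, so verify it against any matched bulk profiles.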